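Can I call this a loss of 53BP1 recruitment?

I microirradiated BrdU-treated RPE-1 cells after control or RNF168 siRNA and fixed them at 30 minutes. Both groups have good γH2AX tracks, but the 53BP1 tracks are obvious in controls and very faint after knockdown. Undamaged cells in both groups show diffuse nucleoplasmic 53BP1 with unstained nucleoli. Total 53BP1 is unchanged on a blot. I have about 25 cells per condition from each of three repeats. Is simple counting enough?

Yes, count them. Identify tracks in the γH2AX channel, preferably with the sample names hidden, and decide whether each has 53BP1 enrichment using the same threshold. For each repeat, calculate 100 times the number of double-positive tracks divided by the number of γH2AX tracks. Compare the conditions with the three repeats as your replicates. A second siRNA or a rescue is the normal check that the effect belongs to RNF168.

I would distrust faint tracks if most of the protein were sitting in bright nucleoli. Endogenous EXOSC10 behaves that way, and real recruitment can get marked as absent. The remedy there is to move it into the nucleoplasm with a one-hour pretreatment of 40 nM actinomycin D, keeping the concentration selective for RNA polymerase I because polymerase II inhibition weakens its recruitment.

Your nucleoli are unstained in both groups, so that explanation does not apply, and your controls show that tracks are readily visible. Leave the drug out and report reduced 53BP1 recruitment after knockdown if the counts bear out your impression.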